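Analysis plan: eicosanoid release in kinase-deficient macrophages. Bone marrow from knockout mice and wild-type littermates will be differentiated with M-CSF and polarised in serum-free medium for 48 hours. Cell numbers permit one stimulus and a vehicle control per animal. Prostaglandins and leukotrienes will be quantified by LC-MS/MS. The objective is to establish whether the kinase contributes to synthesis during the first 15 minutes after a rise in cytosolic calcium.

Cells will be challenged with 2.5 µM A23187 for 15 minutes at 37 °C in PBS containing 1 mM calcium chloride, alongside solvent-matched wells. This directly imposes the calcium rise specified in the objective.

A different choice would be warranted if we were surveying overall biosynthetic capacity. Brief ionophore treatment can understate that capacity in polarised mouse marrow macrophages, and 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium generally yields more COX and 5-, 12- and 15-LOX products. Here the rapid calcium response is itself the endpoint. Hours of exposure to mixed bacterial factors would not isolate it, so ionophore is appropriate.

Supernatants will be quenched in two volumes of ice-cold methanol containing deuterated standards and extracted on C18. Amounts will be normalised to protein, and the increase over vehicle will be compared between sex-matched genotypes, with the mouse as the unit of analysis. Reported responses differ among laboratories, so an initial wild-type plate will verify that the principal analytes are quantifiable and the cells remain viable.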